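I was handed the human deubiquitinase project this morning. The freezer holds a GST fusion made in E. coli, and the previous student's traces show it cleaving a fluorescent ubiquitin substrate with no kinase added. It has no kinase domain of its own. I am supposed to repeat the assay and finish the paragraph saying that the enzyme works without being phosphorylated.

I should compare the protein as purified, after lambda phosphatase, and after rephosphorylation before writing that. The bacterium's own Ser/Thr kinases could have switched it on, and repeating the assay would never reveal this. Evidence for that is sparse, so I'll check our batch, measuring activity and phospho-signal per tag alongside a mock treatment. I'll remove the phosphatase before adding a candidate kinase and ATP. If cleavage survives verified phosphate removal, the claim holds for this assay. If it drops and the kinase restores it, phosphorylation probably promotes activity.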